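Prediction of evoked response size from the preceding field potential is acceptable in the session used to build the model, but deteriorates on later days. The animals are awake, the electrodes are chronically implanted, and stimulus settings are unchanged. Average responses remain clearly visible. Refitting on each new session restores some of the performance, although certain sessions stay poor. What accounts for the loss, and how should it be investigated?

There are probably two things happening. Recovery after refitting suggests that the relationship shifts between days, through changes in signal scale, electrode properties or the animal's baseline arousal. Sessions that stay poor probably contain less predictable variation, either because the animal remained in one state or because noise was higher. A clear average says little about single-trial quality.

First, check that the original performance holds when tested on contiguous held-out blocks, with features computed strictly from prestimulus samples. Random splits can exploit slow drift and exaggerate the later loss.

Next, plot predicted against observed responses for each day. Preserved correlation with the wrong slope or offset indicates a calibration problem, which normalizing features and responses to a short initial block should fix. If correlation falls but returns with refitting, compare channel spectra, impedances and evoked depth profiles, then drop unstable channels and train across several days.

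For persistently poor sessions, compare the spread of prestimulus power, pupil size and movement with good days. A narrow range lowers explained variance even when absolute error is unchanged, so report both, and sample more states with longer sessions. Also run your amplitude measurement on stimulus-free periods. If those values vary nearly as much as real responses, background activity or noise dominates, so check grounding and movement artifacts and use a window mean instead of a peak.

If one predictor is a fixed ratio such as 1 to 5 Hz over 1 to 50 Hz power, refit its numerator band too, cross-validating upper limits from 5 to at least 40 Hz within each session's training trials. Waking states differ well above 5 Hz in mouse barrel cortex, though the benefit needs checking elsewhere.

Validate on entirely held-out days. If transfer still fails, use daily recalibration and add pupil and movement as predictors.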